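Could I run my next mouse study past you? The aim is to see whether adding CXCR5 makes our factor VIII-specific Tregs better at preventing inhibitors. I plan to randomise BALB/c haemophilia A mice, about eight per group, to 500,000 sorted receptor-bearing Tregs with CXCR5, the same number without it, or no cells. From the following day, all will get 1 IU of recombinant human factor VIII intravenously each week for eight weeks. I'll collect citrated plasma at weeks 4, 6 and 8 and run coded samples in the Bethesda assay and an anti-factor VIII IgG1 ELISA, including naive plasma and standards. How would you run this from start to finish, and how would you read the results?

Start with what the Tregs go through. They leave IL-2-rich culture, endure sorting and a wait in a tube, then pass through the lungs to reach the spleen. Factor VIII arrives there the next day, while they should still be available to influence priming. Thereafter they see brief weekly pulses of antigen and may dwindle. That could allow late breakthrough, but both products face the same conditions, and sampling at weeks 4, 6 and 8 will show whether protection lasts.

An IgG1-only ELISA could also mistake a subclass shift for suppression. To mislead you, though, the shift would have to escape the Bethesda assay, which detects neutralisation regardless of subclass. IgG1 is also normally a major part of this response in BALB/c mice. I'd add total IgG only if the assays disagree.

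I'd run it as planned. Confirm comparable viability, Foxp3 and receptor expression, plus CXCR5 in the appropriate product, and inject promptly, alternating between groups. Start factor VIII the next day. Bleed just before that week's dose, when the previous one has long cleared, keeping the citrate ratio constant and freezing plasma in aliquots. For Bethesda, incubate serial dilutions with normal plasma for two hours at 37°C alongside a naive-plasma control, and calculate from dilutions leaving 25–75% activity. Read IgG1 within the standard curve, and compare log titres over time, with week 8 as the primary endpoint.

First confirm that the no-cell mice developed inhibitors, then compare the two Treg groups directly. Lower Bethesda titres with CXCR5, supported by lower IgG1, mean it improves prevention, while an early gap that closes means delay. If both groups are almost fully protected, a lower cell dose is needed to separate them. Similar, measurable titres mean no added benefit was detected at this dose.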